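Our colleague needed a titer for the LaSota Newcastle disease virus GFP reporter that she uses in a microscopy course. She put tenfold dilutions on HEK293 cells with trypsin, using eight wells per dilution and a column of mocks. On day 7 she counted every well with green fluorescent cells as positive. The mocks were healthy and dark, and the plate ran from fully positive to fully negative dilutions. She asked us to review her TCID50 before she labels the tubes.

HEK293 cells can give falsely low titers when a LaSota vaccine construct is scored by cell damage, because infected wells may contain only scattered rounded cells. Such work belongs on adherent Vero cells in VP-SFM, even if a reporter has performed well on HEK293. Here, however, the reporter is itself the stock being measured, and she scored its fluorescence. An infected well shows green whether or not the monolayer breaks up, and she is not extending the result to another construct. Her approach is sound, and she can label the tubes.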